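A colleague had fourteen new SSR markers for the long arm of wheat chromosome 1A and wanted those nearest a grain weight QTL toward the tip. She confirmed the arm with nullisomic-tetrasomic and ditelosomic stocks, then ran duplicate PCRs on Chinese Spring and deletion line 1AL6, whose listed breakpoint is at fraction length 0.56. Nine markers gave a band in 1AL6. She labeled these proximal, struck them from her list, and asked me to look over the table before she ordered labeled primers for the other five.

A breakpoint comes from measuring a shortened chromosome under the microscope, while a band comes from matching sequence anywhere in the genome. The two agree only if the missing segment has really left the plant. Line 1AL6 retains some markers from the distal 0.61–1.00 bin, so she may have discarded useful ones. Her duplicates and arm controls could not reveal this.

The five absences do support a distal position. The other nine should read "1AL, bin unresolved" and go back on her list.

She should now score all fourteen on 1AL1 (0.17) and 1AL3 (0.61), alongside several known distal markers spread along the arm. Losses must nest, meaning that anything missing from 1AL3 is also missing from 1AL1. A band in both lines places a marker between the centromere and 0.17, a band in 1AL3 alone places it at 0.17–0.61, and no band in either places it at 0.61–1.00, whatever 1AL6 shows.

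Evidence on 1AL6 is limited and other seed lots may differ, but those distal controls will let her test her own.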